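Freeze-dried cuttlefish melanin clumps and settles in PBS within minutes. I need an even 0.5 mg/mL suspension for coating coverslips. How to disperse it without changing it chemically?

Disperse it in ultrapure water with sonication, and leave out the PBS. The granules repel each other through their negative charge, which salt screens, so they will clump again in PBS however well you mix them.

For 10 mL, work 5 mg into a paste with a few drops of water, make up to volume and soak overnight in the fridge. Probe sonicate on ice at 20 to 30% amplitude, 5 seconds on and 5 off, for about 5 minutes of on time. A cool bath for 30 to 60 minutes is gentler but leaves more lumps. Avoid NaOH, ammonia and heat, which can alter the pigment.

If it still settles quickly, residual salt is likely. Pellet at 10,000 g for 15 minutes, wash two or three times in water and sonicate again. Remove stubborn lumps at 100 g for 2 minutes, then dry and weigh an aliquot to recheck the concentration.

Plasma clean the coverslips, coat with 0.01% poly-L-lysine, rinse, and apply about 100 µL of fresh suspension per square centimetre. Leave covered for an hour or two and rinse before drying to avoid coffee rings. Once attached, the granules should tolerate PBS. If you must coat from PBS, disperse in water with 0.1% BSA first and add the salts last, accepting a protein layer on the particles.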